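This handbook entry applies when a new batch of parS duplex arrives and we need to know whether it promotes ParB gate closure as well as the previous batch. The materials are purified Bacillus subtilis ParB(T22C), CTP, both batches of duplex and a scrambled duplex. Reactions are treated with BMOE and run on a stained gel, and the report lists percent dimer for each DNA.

Gate cross-linking misleads when it stands in for chromosome association in cells, where localized wild-type ParB is apparently often open and hydrolysis mutants close without parS. Here the protein is purified and closure itself is being measured, so use the ordinary gel assay.

1. Prepare the protein in magnesium-containing buffer without thiol reducing agents, because these consume BMOE.
2. Set up CTP reactions with each parS batch, scrambled DNA and no DNA. Match the DNA concentrations so that differences reflect the duplex. Include a reaction without CTP to show background cross-linking.
3. Incubate all tubes equally, add the same amount of BMOE and quench with a thiol after a fixed interval. Timing affects the yield.
4. Run SDS-PAGE and calculate dimer / (dimer + monomer) in each lane. This ratio corrects for uneven sample volumes.
5. Repeat at several duplex concentrations, since a saturating amount could hide a weak batch.

Accept the new batch if it stimulates cross-linking above the controls and matches the old one within replicate variation.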